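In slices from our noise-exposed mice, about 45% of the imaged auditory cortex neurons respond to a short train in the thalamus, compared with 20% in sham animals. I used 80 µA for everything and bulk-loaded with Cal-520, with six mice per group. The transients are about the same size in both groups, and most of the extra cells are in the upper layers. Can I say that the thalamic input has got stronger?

Not yet. You can say that thalamic stimulation recruits more cortical neurons after noise exposure, provided the difference holds with the mouse as your unit of analysis. With the extra cells mostly in the upper layers, my first bet is greater spread within cortex, through reduced inhibition, stronger local excitation or higher intrinsic excitability. Short trains readily evoke network bursts (UP states) in these slices, and these can account for most responders.

Stronger thalamic synapses remain possible, but 80 µA could also recruit more fibres if thalamic excitability or slice connectivity differs between groups. Similar transient sizes don't settle this, because they mainly reflect spiking in cells that have already crossed threshold.

Start by splitting your existing data by layer for each mouse. Unchanged recruitment in layer 4 and deep layer 3, with an increase above, would favour cortical spread, unless the middle layers are already saturated, though their counts also include burst-driven cells. Check that loading and baseline noise are comparable too, since both affect who counts as a responder.

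The most useful next experiment is to patch middle-layer neurons at matched tonotopic positions, blind to exposure. Give single pulses from about 10 to 150 µA and measure the early, low-jitter EPSC near the chloride reversal potential, relating it to the fibre volley if you can resolve one. A steeper relationship would support stronger input. Larger responses to minimal stimulation, or larger evoked quantal events in strontium, would place the change at the synapses. Include your usual train, since less depression could also recruit more cells.

If the early EPSC is unchanged, measure IPSCs near 0 mV with a caesium internal, and firing to current steps in separate cells with a potassium internal.

If you can't patch, image again in 4 mM calcium and 4 mM magnesium. Simply lowering the current can lose the directly driven cells, because bursts may start before they fire. Use a current that reliably evokes bursts in normal ACSF, and confirm with a field electrode that they disappear in the new solution while the early response survives. Losing the group difference would suggest a polysynaptic origin, though less decisively, since high divalents also raise spike threshold.

For now, I'd write: "Noise exposure increased the fraction of auditory cortex neurons recruited by thalamic stimulation, predominantly in the upper layers."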